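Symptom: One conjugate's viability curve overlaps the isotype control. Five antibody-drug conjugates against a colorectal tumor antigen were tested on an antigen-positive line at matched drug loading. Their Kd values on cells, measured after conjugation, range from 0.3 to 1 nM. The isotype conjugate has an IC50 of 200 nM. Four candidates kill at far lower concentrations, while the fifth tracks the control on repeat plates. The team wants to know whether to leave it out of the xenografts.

The usual remedy is to drop a candidate that cannot beat isotype, and its flaw is that background killing can hide a useful moderate-affinity binder. That happens when the isotype kills at concentrations well below the candidate's Kd, so cells die before much target is occupied. Such a candidate can still perform best in tumors.

Check by calculating occupancy as C/(C + Kd), using the isotype IC50 for C. Here even the weakest binder gives 200/(200 + 1), or more than 99%. The fifth conjugate had a wide concentration range in which its target was nearly saturated and background killing was slight. The other four show that these cells respond to targeted delivery. Its negative result is therefore informative, and probably reflects poor internalization, trafficking or payload release.

Leave it out and proceed with the other four. Compare them with the isotype at equimolar doses, reducing the dose about threefold until they separate. Monitor regrowth for six to seven weeks, and choose on lasting control and tolerability.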